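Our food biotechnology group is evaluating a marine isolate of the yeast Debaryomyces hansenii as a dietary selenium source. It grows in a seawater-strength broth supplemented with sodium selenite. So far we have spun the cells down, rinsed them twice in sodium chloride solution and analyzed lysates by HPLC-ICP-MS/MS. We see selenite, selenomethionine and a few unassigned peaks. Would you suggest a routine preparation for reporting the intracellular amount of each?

A lysate contains the selenium that was on the cells as well as the selenium that was in them, and the chromatogram cannot separate the two. Salt solution dilutes leftover broth, yet selenite attached to the surface may remain. Your intracellular selenite would then read high and your organic percentage low.

Phosphate helps remove this selenite from marine phytoplankton, probably by competition for binding sites. Whether it does so for your yeast is uncertain, so build the routine around a check.

1. Mix a wash containing 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mmol/L sodium phosphate at pH 7.5, plus a phosphate-free version. Adjust the NaCl to suit your broth's osmolality. Exclude calcium and magnesium to avoid precipitates, and keep both on ice.
2. Pool a culture, count the cells and divide it into six replicated treatments, covering one, two and three washes in each solution.
3. Sediment the yeast at 4 °C, starting with 5,700 × g for 20 minutes. Filtration risks greater selenite carryover.
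4. For each wash, disperse the pellet fully in a 5 mL tube, centrifuge at 3,800 × g for 10 minutes at 4 °C, and aspirate. Plunge finished pellets into liquid nitrogen at once.
5. Lyse as usual and calculate each species per cell, using standard addition to check selenite. These lysates are the real test, since a rinse can be selenium-free while the cell walls are still loaded.
6. Plot each species against wash number. If selenite has not bottomed out, try one more round. If selenomethionine and the other organic peaks shrink, tune the salt or centrifuge speed to limit leakage and cell loss.

Adopt three phosphate washes if they bring selenite to a lower, steady level without costing organic selenium. Describe that residue as putative, wash-resistant selenite, because a matching retention time does not prove identity and surviving a wash does not prove location.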